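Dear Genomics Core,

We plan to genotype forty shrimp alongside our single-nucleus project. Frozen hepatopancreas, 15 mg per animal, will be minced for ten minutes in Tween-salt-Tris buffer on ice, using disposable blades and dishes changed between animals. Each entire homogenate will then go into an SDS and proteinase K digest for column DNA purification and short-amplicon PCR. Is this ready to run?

Dear colleague,

Carry-over between animals is the common concern, and your disposables deal with it.

The mincing step resembles those in which extra intensity reduces the return, as when denser bacterial suspensions deliver gene silencing to fewer gourd seedlings. That requires a product which the extra treatment can spoil. When this frozen tissue is prepared for nuclear sequencing, thawing has already freed the nuclei, and Tween probably degrades them.

Your product, though, is DNA from the whole homogenate. Nothing is discarded before the digest, which dissolves every nucleus anyway, so one that ruptures early still contributes its template. Keep the Tween and the ten minutes, digest and purify as usual, and send us all forty.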